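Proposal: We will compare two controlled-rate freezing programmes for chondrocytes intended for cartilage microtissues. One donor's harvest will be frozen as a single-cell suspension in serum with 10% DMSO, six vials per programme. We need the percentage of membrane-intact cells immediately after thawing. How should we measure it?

Review: Donor variation is the obvious worry, but both programmes use one harvest.

A single percentage does invite another question, since merging parts that behave differently can hide a large change in one. In engineered plants, total transcript can look normal despite an active transgene, probably because the native gene is turned down. Likewise, cartilage microtissues thawed straight into serum-free medium can lose their surface cells while the living interior keeps viability high, and later fuse with matrix-poor seams.

That concealment requires an exposed layer and a sheltered core. Your cells are frozen singly, so neither exists, and the overall percentage is exactly the quantity you want. Thaw all vials alike, mix each well, and count a few hundred cells with trypan blue. Compare the programmes using vials as replicates.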